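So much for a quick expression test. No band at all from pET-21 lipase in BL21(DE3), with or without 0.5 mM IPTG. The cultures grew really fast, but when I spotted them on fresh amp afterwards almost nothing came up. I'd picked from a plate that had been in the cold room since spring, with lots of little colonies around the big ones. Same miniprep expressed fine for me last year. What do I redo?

Retransform fresh BL21(DE3) with the same miniprep. Your cultures were almost certainly overrun by plasmid-free cells, which explains the fast growth, the missing band and the failure on fresh amp. The little colonies were satellites, living where secreted beta-lactamase had destroyed the ampicillin, and after months in the cold even a big colony may hold few viable cells with plasmid.

For the repeat, I'd do the following:

- Plate on fresh LB with 100 µg/mL carbenicillin and 1% glucose, which reduces leaky expression. Fresh ampicillin will do, but it is less stable. Pick two or three well-isolated colonies within 16 hours.
- Grow starters with antibiotic and glucose for a few hours, until just cloudy. Pellet and resuspend them in fresh medium to remove the beta-lactamase, then dilute 1:100 into LB with antibiotic.
- At an OD600 of about 0.6, add 0.5 mM IPTG, keeping an uninduced sample. Use last year's conditions, or compare three hours at 37 °C with overnight at 18 °C.
- Just before induction, spot serial dilutions on plates with and without antibiotic. Similar counts mean the plasmid is being kept.
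- Run whole-cell samples alongside the soluble and pellet fractions, since lipases often end up in inclusion bodies.

If fresh transformants also lose the plasmid, either the antibiotic is bad or leaky lipase expression is toxic. Streak untransformed BL21(DE3) on one of your selective plates, where nothing should grow. If it passes that check, move to BL21(DE3) pLysS with 34 µg/mL chloramphenicol as well, or to C41(DE3). If the plasmid is retained but there's still no band, try fresh IPTG and a construct known to express, then sequence the miniprep.

Once it works, freeze a glycerol stock from an uninduced, log-phase culture with glucose, and throw out the spring plate.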